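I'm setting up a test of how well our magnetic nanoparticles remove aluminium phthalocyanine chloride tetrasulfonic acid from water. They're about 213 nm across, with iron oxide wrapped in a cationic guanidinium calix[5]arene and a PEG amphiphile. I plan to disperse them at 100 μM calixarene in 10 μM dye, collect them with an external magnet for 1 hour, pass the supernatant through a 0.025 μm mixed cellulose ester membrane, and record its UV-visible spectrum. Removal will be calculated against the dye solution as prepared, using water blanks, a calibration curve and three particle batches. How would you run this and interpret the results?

Let's imagine we report excellent removal and it proves wrong, despite good blanks, calibration and agreement between batches. Working backwards, the sample passed through a membrane and the reference did not, so any dye caught there was credited to the particles.

How much could that be? A 5 mL sample holds 50 nmol, so the filter would need to take tens of nanomoles to fake strong removal. Our dye is very soluble, carries four negative charges and is far smaller than the 25 nm pores. Mixed cellulose ester is also negatively charged in water, which discourages binding. We would expect a small loss, mostly from the first drops.

The membrane could also catch dye on particles that the magnet missed. That still counts as capture by the particles, although we should attribute the separation to magnet and filter together. Shed calixarene could carry dye through and alter its spectrum, but the long amphiphilic assemblies should largely stay with the particles, and a shifted band would warn us.

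So we can run this as planned. We mix for a fixed time, apply the magnet, discard the first portion of filtrate and read the band near 675 nm, diluting the reference if it exceeds the linear range. Filtering one particle-free dye aliquot cheaply confirms recovery. We calculate removal as 100 × (1 − C/C₀), allowing for any dilution. With tenfold excess cationic host, we expect high, probably near-complete removal, and can credit it to the particles.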